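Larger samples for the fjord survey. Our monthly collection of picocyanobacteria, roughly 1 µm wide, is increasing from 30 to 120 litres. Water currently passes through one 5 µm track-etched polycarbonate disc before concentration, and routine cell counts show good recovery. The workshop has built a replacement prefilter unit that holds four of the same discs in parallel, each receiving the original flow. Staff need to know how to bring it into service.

Keep the 5 µm rating and collect as usual. Scaling up can cause heavy losses when a membrane gives way to a fibrous cartridge, whose thickness catches cells far smaller than its rating. This unit still uses the same track-etched discs, with discrete holes and no fibre mat. Each also handles the same 30 litres at the same flow, so there is no reason to screen coarser filters.

1. Seat a fresh disc in each holder and inspect its seal, because a crease can let large plankton slip around the edge.
2. Flush the unit and vent every holder, since trapped air reduces the working area.
3. Check that the four branches run evenly, so that no disc takes more than its share.
4. Process the 120 litres within the usual pressure limit. Change any disc that blocks, because forcing water through can damage cells.
5. Log the routine counts and volumes for the input and concentrate, so that the survey record stays comparable from month to month.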